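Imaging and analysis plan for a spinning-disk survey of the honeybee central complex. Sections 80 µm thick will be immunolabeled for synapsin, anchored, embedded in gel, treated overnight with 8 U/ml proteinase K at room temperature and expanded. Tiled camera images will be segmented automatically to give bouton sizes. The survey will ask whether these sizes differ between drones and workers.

Segmentation depends on adequate signal, and specimens are generally dimmer after expansion whichever microscope records them. We will therefore schedule a second staining in addition to the usual first one. Digested gels will spend two days in 3c11 at 1:50 and two days in secondary at 1:250, at 4 °C as originally, before being expanded.

A single brain will be processed in advance to compare no restaining, secondary-only restaining and full restaining. A fourth gel will receive secondary at both stages and no primary. Laser power, exposure, camera gain and depth will be held constant. Intensities will be corrected for each gel's measured expansion, since greater expansion spreads the label more thinly. Success will mean brighter boutons with a dark control.

Can we count on an improvement? We cannot, because the practice rests on unsystematic observations and its value for any particular antibody is unsettled. The advance brain will decide the protocol for both sexes. We will repeat both antibodies if that is best, repeat only the secondary if it performs equally, and omit restaining if specific signal fails to rise.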